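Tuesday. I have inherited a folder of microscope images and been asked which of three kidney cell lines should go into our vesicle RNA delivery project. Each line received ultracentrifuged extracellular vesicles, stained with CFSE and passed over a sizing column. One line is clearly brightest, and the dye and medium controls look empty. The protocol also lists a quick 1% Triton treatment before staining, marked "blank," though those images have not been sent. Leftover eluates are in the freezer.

I cannot trust that "blank" unseen, since it could be almost as bright as the sample. Surviving vesicles and protein aggregates both take up CFSE and elute early, and empty control wells exclude neither. My brightest line might simply collect aggregates best. I will request the images, then compare treated and untreated eluates for particle number, fluorescence, and bilayers by electron microscopy. Bilayers would mean inadequate lysis, while fluorescent particles without them would suggest aggregates. Precedent is slim, so I need this check before recommending a line for vesicle delivery.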